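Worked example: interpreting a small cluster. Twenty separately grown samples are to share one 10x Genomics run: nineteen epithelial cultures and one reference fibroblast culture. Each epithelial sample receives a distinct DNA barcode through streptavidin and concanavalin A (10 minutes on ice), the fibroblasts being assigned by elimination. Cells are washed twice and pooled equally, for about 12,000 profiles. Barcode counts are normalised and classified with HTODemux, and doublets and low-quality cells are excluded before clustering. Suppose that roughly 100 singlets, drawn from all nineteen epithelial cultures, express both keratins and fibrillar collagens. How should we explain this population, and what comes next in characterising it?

Keratins together with fibrillar collagens suggest a partial epithelial–mesenchymal transition, but could these be two cells in one droplet? HTODemux recognises doublets by the presence of two barcodes. Weak labelling might hide a few epithelial pairs, but those would not explain the collagen. The fibroblasts, however, have no barcode at all, so an epithelial–fibroblast pair carries just one and passes as an epithelial singlet, however good the staining.

At 12,000 profiles, a standard run yields roughly 9–10% doublets, or about 1,100. Fibroblasts are 5% of the pool, so about 2 × 0.05 × 0.95, or 9.5%, of these will be mixed pairs. That predicts roughly 100 profiles spread across all nineteen cultures, just as observed.

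The population is therefore best explained as epithelial–fibroblast doublets. Before any biological characterisation, check for raised UMI counts, a full fibroblast programme added to an epithelial one, and mixed genotypes if the donors differ. Remove the profiles if this confirms it, and give the fibroblasts their own barcode in future runs.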